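A rat lymph vessel that keeps contracting when fluid is pushed through it is easily judged insensitive to flow. Yet a pressure gradient that quietens short segments rarely affects healthy long ones, probably because their greater resistance leaves too little drag on the wall to release the relaxing signal.

Dark neurons can mislead too. In sparse labelling, a dilute driver vector switches on a fluorescent one. The dilution that suits the hippocampus leaves nearly all infected cerebellar Purkinje cells unlit, apparently because they need more driver. In both cases, an input adequate for one responder makes another look incapable.

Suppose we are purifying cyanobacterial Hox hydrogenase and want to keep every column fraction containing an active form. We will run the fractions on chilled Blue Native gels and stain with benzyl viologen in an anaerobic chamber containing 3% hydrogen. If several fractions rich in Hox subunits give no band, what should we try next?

Here again, one input level decides the fate of several different responders, and any that need more will read as blank. Hydrogen corresponds to the gradient or the driver, and the complexes to the vessels or neurons. Chamber gas supplies roughly a thirtieth of what pure hydrogen would, probably too little for some forms to turn over or reactivate. We could pour away active enzyme.

Hydrogen pressure can determine which Hox forms appear at all, and even a major one can be missed. Rerun the fractions beside a deletion-strain extract. Inside the chamber, seal the gel in anoxic buffer with 1 mM benzyl viologen, then flush with 100% hydrogen at a safely vented station. Keep it under that gas until no new bands appear. Choose fractions from this gel, using a matched chamber-stained duplicate only for comparison.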